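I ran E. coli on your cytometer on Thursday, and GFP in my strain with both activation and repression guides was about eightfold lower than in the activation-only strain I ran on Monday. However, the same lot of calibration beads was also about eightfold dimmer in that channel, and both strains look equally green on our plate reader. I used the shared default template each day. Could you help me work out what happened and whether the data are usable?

The drop almost certainly came from the cytometer, and your data are probably usable. The beads fell by the same factor as the cells, and the plate reader agrees that the strains are similar.

1. Most likely, someone changed the GFP detector voltage or gain and saved over the shared template. Compare the settings stored in the two days' FCS files, and check that you exported the same parameter, area or height.
2. If those match, suspect a swapped filter, weak laser or fluidics problem. Check whether the beads also dimmed in other channels or their peaks broadened, and send us the files so we can compare them with the QC records.

To rescue the data, convert each day's fluorescence to bead units such as MEFL using that day's beads, then subtract autofluorescence. FlowCal can do the conversion. This works provided Thursday's cells sit clearly above background, neither run is off scale, and you didn't trigger on GFP. Otherwise, rerun both strains together with beads and a nonfluorescent control, and save your own template.

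After correction, expect about equal GFP in both strains. That is fine if the repression guide targets another gene, but if it targets GFP, it isn't repressing, so check its induction and sequence.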